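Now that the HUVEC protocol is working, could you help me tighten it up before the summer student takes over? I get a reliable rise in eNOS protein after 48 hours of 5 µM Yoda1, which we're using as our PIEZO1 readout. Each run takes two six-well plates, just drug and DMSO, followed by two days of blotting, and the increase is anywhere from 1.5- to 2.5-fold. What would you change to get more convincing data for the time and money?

I would switch the routine readout to an acute response. Total eNOS at 48 hours also depends on confluence, growth and medium, whereas calcium entry reports PIEZO1 activity much more directly and takes an afternoon.

1. Load confluent HUVECs in a 96-well plate with about 2 µM Fluo-4 AM for 30 minutes, then wash and rest them. Record a baseline and three minutes after adding 0.3 to 10 µM Yoda1, in triplicate, with matched DMSO and ATP as a positive control.
2. Compare PIEZO1 and non-targeting siRNA, confirming knockdown by qPCR at 48 to 72 hours. Do this for your eNOS result too, checking knockdown at harvest, since drug versus DMSO alone cannot show PIEZO1 dependence. Yoda1's slow effects often disappear with PIEZO1 loss, but in some cells they partly persist even when the calcium response is gone. Attribute to PIEZO1 only the part of the eNOS rise that knockdown removes. Any remainder could reflect leftover channel or off-target activity, and separating those takes validated null cells.
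3. Bank cells for the whole summer, use passages 2 to 5 and freeze single-use Yoda1 aliquots. Repeat key results in three donors or independent pools.

Without a suitable reader or microscope, blot for phospho-Ser1177 over total eNOS after about five minutes of Yoda1.

If eNOS abundance is itself your interest, keep that assay, as 1.5- to 2.5-fold is a reasonable spread for a Western. One plate with duplicate wells is enough per routine run, normalised to total protein within the linear range. Freeze a large batch of treated and vehicle lysate now, so the student can learn on samples with a known answer.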